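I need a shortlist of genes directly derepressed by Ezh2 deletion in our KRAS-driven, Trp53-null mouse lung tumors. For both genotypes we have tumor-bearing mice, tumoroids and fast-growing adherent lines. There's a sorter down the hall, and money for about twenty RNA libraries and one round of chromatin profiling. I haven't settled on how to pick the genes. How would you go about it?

You have several stand-ins for the tissue you care about, and sharing its genotype doesn't make them interchangeable. A repressive mark can drain from some sites and persist at others, in a pattern that may follow how the cells are grown. The handiest material can then give real targets that are irrelevant in the animal.

For you, that material is the adherent lines. They would offer up Hox genes, which look convincing but stay unexpressed in null tumoroids and tumors. Null tumoroids retain H3K27me3 at those promoters, which probably explains the silence. Expect your true responders to be lineage genes that lose the mark, such as Foxp2.

Spend the libraries on tumoroids and freshly sorted tumor cells, comparing genotypes within each. Keep genes upregulated in both, with log fold change above 0.5 and FDR below 0.05. Use the chromatin round to map H3K27me3 in the tumoroids, and retain the genes whose peaks vanish or drop at least twofold. The list may be only a handful. Finally, restore EZH2 in null tumoroids: the wild-type enzyme should repress a methylation-dependent target, and a catalytically inactive mutant should not.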